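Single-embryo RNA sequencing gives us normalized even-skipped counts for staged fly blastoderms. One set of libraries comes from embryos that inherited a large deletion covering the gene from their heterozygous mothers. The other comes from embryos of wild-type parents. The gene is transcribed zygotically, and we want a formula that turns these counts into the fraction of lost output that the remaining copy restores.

Simply dividing these counts could report full compensation where it is only partial, because a mother missing many genes may lay eggs that raise zygotic transcription.

Let each copy normally yield a, so controls yield 2a. A lone copy restoring a fraction c of the loss yields a(1 + c). The ratio of means is R = (1 + c)/2, giving c = 2R − 1.

Now let a carrier mother's egg multiply expression by m. The ratio becomes m(1 + c)/2, and apparent compensation becomes m(1 + c) − 1. Algebraically, a boost of one third makes half compensation look complete. No sequencing depth separates m from c. Two-copy siblings cancel m only if it is identical at both doses.

To eliminate m, sequence one-copy embryos from deletion fathers and mothers of the control genotype, and estimate c from them. Collect the opposite direction alongside, since the maternal ratio divided by the paternal ratio estimates m. Bootstrap embryos for both ratios and their difference, and report both.

Little is known about m across deletions. It may exceed, equal or fall below one, so measure your own.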